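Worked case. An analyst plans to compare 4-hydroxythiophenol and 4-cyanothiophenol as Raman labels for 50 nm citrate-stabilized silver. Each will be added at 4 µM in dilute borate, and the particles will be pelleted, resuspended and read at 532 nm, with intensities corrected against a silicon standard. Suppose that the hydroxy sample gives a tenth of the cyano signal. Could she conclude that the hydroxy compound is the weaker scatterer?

Laser drift is the obvious objection, but the silicon standard accounts for it. Less obvious is that each label attaches by evicting the substance that keeps the particles suspended. Wherever a colloid depends on adsorbed charge, different coatings can leave different amounts of repulsion. Samples that start with equal numbers of particles may then reach the instrument with very unequal numbers.

Here citrate supplies the charge and the thiols displace it. If the hydroxy-coated silver remains in the tube as sediment, its signal will be low, and a loss of particles will be mistaken for a property of the molecule. Small clusters that stay suspended could instead raise the signal, so the ratio alone cannot rank the scatterers.

There is a specific reason to suspect the hydroxy sample. On citrate gold, stability follows the para substituent's Hammett constant, σp, rather than its affinity for water. Electron-withdrawing cyano (0.66) preserves negative charge, probably because more of the thiol binds as thiolate, whereas electron-donating hydroxy (−0.37) precipitates the colloid.

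Whether silver follows suit needs checking. The analyst should take uncoated silver through the same spin, compare extinction spectra and zeta potentials after resuspension, and look for dark sediment. A diminished plasmon peak with a less negative potential would point to aggregation. To find usable labels, she should shortlist groups with strongly positive σp, such as nitro, cyano and trifluoromethyl, confirm that they keep silver dispersed, and only then compare their Raman spectra.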